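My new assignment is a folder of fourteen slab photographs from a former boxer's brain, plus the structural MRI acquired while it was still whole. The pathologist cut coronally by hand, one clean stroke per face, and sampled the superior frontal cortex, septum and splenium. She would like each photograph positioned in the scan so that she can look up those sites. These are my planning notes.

One stroke tempts me to assume one surface. Yet the halves can probably shear front to back as the gap between them changes, leaving each at its own MRI depth. A shared smooth fit would then go wrong near the septum and splenium.

I'll therefore mask each hemisphere in 3D and align the photograph to each separately, matching local self-similarity (MIND) descriptors at MRI resolution. Both runs will progress from rigid to 3D affine to an in-plane warp on about 32 control points.

I mustn't stop there, because sideways stretching cannot retrieve anatomy from another level. The closing pass has to solve for in-plane and depth movements together. I'll leave room for at least 7 mm of depth, as 3 mm could clip real deformation.

Then I'll merge them using T = wT_left + (1 − w)T_right, easing w from one on the left to zero on the right, over a band that matches the callosum without folding. The shear is an inference and that weighting is untested, so I'll examine gray-white overlays and measure errors at independently identified vessels.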